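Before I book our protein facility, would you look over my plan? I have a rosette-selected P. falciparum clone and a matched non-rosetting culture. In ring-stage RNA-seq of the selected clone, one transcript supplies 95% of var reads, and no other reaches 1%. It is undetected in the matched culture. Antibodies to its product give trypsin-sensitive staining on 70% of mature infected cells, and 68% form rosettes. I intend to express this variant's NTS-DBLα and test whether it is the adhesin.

Data like these arise when selection enriches cells expressing a single adhesive PfEMP1, which is the normal situation. Exclusivity and staining can mislead when several transcripts are abundant, because a passenger might share the surface with the adhesin. Your clone has one transcript at 95% and no abundant rival, so proceed with that variant alone.

Confirm erythrocyte binding by flow cytometry, starting with 100 µg/ml NTS-DBLα for an hour on ice alongside positive and negative controls. Then compare specific and irrelevant IgG for rosette disruption at 0.1–100 µg/ml for an hour at 37°C.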